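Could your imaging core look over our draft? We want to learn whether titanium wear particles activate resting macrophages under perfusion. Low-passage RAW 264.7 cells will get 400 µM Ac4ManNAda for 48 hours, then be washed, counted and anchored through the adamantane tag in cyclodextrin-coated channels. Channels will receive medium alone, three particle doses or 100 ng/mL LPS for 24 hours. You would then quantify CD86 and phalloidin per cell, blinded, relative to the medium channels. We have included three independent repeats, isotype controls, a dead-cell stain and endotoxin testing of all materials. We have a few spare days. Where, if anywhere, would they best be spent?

Every value here will be expressed relative to the medium channels, whose cells will have spent two days in 400 µM modified sugar before being tethered by their surface glycans and perfused. Your question requires those cells still to be resting.

If particles raise CD86 and change the actin pattern, I would first think of endotoxin, nonspecific staining or dying cells. Your testing, isotypes and dead-cell stain address those, and blinding and repeats guard against selective scoring and a lucky run. But I could get the same result if the preparation had primed the cells to respond to particles that resting macrophages would ignore.

If particles do nothing, they may be inert at those doses, or the cells may already be spread and high in CD86, leaving little room for a modest response. LPS helps only partly, since so strong a stimulus could still move a partly activated population. Normalising to medium would hide the raised baseline, because every channel shares it.

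That risk seems credible to me. The concentration is high for a peracetylated mannosamine analogue, and such loading can stress cells and alter the sialic acids through which macrophages receive inhibitory signals. Anchoring and shear could add to this. Low passage limits culture drift, and washing removes free sugar, but neither undoes a response already under way. I cannot say that the cells will be activated, only that nothing in the draft would tell you.

I would spend the spare days on one baseline comparison. Grow vehicle-treated and tagged cells on ordinary coverslips, alongside tagged cells anchored and perfused, each with and without LPS on your planned schedule. We would compare unnormalised CD86, phalloidin and viability at identical imaging settings. If the medium-only anchored cells resemble the untagged ones and retain their LPS response, proceed unchanged. If tagging itself shifts them, reduce the sugar to a dose that anchors without doing so. If only the channel cells shift, adjust the coating or flow until they are quiet before adding any titanium.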